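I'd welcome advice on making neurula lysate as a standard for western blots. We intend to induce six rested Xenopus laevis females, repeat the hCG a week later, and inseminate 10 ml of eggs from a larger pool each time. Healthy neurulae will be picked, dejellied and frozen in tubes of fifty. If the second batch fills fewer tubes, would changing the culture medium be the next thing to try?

I'd look further upstream first. You measure the input by bulk and the output much later, and the second input comes from a source you've only just used. Equal bulk can conceal unequal ability to get started, and a late count makes failure to start look like loss along the way.

Your 10 ml may look identical in both weeks while containing fewer eggs that will ever divide. You could then spend months adjusting a medium that was fine.

After a seven-day interval these females lay about as many eggs as before, so supply should hold. Allow, however, for cleavage at about two-thirds of the first week's proportion. The evidence for that fall is weaker than for the unchanged yield, and the reason is unknown.

Keep clutches separate and score cleavage in about 200 eggs from each, in both weeks. If cleavage falls but the cleaved embryos reach neurula as usual, leave the medium alone. For the second batch, inseminate about 15 ml, using half again as many dishes and proportionally more sperm.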